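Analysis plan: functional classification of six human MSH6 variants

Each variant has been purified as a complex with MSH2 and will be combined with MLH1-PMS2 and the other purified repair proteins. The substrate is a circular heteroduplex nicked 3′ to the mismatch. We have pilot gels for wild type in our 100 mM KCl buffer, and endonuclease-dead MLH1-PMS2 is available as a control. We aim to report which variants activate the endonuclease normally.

Repair at 100 mM KCl can look normal, and require the endonuclease, even when a variant's activation fails at 140 mM. We will therefore measure repair and direct nicking beside wild type at both concentrations, counting salt from protein stocks and matching totals between assays. For each condition, we will report (variant − background)/(wild type − background) from at least three experiments. Ratios that decline with salt will be classified as salt-sensitive defects. Because the supporting evidence is limited and comes from yeast, we will check that human wild type tolerates 140 mM and otherwise use the highest concentration it does tolerate.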